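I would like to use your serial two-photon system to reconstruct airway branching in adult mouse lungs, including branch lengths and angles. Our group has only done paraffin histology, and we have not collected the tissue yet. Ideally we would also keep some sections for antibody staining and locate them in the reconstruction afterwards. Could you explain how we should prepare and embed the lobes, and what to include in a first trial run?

Inflate the lungs with agarose so the airways stay open and cut cleanly. Flush out blood with PBS through the right ventricle, then instil about 1 ml of 2% low-melting agarose at 37 to 40°C through the trachea. Keep inflation consistent, since it affects lengths and angles. Tie off, chill until set and fix overnight in 4% paraformaldehyde at 4°C.

Wash in PBS, separate the lobes and embed in 4% agarose, without dehydration. Mix in fluorescent agarose beads wide enough to span several cuts, a few hundred per plane, because stacks can drift sideways and skew angles. If tissue pulls out, switch to covalently linked, oxidised agarose.

Trial one lobe, with a spare, using autofluorescence, 2 µm pixels, 50 µm cuts and optical planes every 10 µm. Check that you can trace your smallest branches across cuts. If bead centres shift with depth, realign the planes on them before measuring. Collect a dozen sections into numbered wells, stain them free-floating with a familiar antibody, and match them back using airway outlines, or beads if the agarose rim survives.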